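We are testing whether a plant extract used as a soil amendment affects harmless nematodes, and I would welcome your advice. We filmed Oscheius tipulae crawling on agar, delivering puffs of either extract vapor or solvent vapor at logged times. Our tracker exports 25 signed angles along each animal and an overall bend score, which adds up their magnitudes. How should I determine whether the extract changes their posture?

A crawling nematode produces those angles by passing a regular wave along its body and adding further bends to steer. Your score pools the two. When steering increases, the wave often weakens, so an active extract could look inert. Averaging signed angles or testing phase can fail as well, because the response need not favor a side or a point in the cycle.

Start by running PCA on untreated animals' postures, including plenty of turns. Use the same components for both treatments. For every frame, multiply each of the first two components by its dot product with the angle vector, and add the results. This is the undulating shape. Subtract it from the measured posture to obtain the turning shape. Sum the absolute angles of each, select forward crawling, and average both amplitudes around the puffs. Compare extract with solvent, treating animals as replicates.

The trade-off is known from limited work in C. elegans, so verify the split in your species. The undulating shape should ripple faster as crawling speeds up, and turning amplitude should climb where tracks curve.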